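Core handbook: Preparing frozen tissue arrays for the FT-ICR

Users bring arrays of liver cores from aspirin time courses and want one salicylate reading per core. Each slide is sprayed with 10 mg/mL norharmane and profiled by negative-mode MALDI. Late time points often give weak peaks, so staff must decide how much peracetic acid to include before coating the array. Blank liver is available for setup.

1. Spot salicylate equally on blank liver in triplicate, because crystals grow differently on glass.
2. Spray matrix with 0, 2, 3.5, 5 and 7 mM additive. Wider spacing can skip the optimum near 5 mM, since 1 mM barely helps and 10 mM suppresses signal.
3. Compare m/z 137.02 with the zero control, because the precise optimum is not established.
4. Examine the coated liver by polarized light, as sensitivity follows crystal fineness and uniformity.
5. Adopt an evenly coating level whose improvement exceeds scatter. Resolve ties downward to avoid suppression.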